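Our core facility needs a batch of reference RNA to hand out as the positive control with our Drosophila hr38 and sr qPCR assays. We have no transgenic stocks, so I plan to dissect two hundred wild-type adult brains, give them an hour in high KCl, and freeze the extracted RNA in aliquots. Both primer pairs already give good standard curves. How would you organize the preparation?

Extend the incubation to 90 minutes before committing all those brains. One hour suits optogenetic and thermogenetic stimulation, but the transcriptional response to KCl takes longer. Your standard would differ from untreated RNA by little more than one cycle for hr38 and about half a cycle for sr, making good assays look faulty.

Use 85–90 mM KCl, removing equivalent NaCl, and lyse straight from that bath. Prepare a saline batch on the same clock. Because the best time is only loosely known, first try a few brains at 60, 90 and 120 minutes.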